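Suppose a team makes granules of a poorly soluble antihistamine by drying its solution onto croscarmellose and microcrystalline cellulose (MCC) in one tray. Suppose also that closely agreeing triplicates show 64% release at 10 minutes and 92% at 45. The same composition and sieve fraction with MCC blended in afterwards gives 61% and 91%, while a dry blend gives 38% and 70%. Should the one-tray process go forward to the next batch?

Each percentage is the mass dissolved by a given time, divided by the dose and multiplied by 100. It reflects wetting, granule breakup and dissolution together, so it answers a question that solubility and crystallinity cannot settle.

With composition and sieve fraction held constant, dividing one route's release by the other's shows the effect of processing order. Dividing by the dry blend's release shows whether using solvent was worthwhile.

Trouble appears as ratios below one. For ezetimibe with surfactant and croscarmellose, drying with MCC gives about half the early release of adding it later, and also loses to a dry blend. The direction changes among labs studying different drugs, so each formulation should be judged on its own three-way comparison.

The supposed figures already supply that comparison. Against later MCC addition, the one-tray ratios are 64/61 and 92/91, both essentially one. Against the dry blend, they are about 1.7 and 1.3. There is no slowdown to correct, and a separate blending step would buy nothing. Keep the one-tray process.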